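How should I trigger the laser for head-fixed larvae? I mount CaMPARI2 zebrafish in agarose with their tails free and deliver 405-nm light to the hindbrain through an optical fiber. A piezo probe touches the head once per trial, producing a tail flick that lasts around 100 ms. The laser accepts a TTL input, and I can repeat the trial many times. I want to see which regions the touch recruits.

Most people would fire the laser as soon as the tail stops, hoping to catch the calcium before it decays. That tends to give dimmer, less repeatable labeling, because the indicator's readiness to convert appears to peak later. Using a fiber should not remove that lag.

Set your TTL to start a 250-ms pulse about 500-750 ms after each touch, and accumulate roughly 100 trials. Reports from different groups are mixed, so first compare 250, 500, 750 and 1,000 ms on your rig. Keep whichever gives strong, consistent labeling in regions you specified beforehand.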